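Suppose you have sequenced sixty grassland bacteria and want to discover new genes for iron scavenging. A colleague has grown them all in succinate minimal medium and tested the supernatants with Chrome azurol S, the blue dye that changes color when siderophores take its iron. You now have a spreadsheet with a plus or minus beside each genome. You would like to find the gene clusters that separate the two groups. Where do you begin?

You begin with those minuses. A capable producer can be nearly silent on succinate, which puts the genes you want into your negative group. Switching to glucose alone can hide other producers. So grow every strain on each separately, add a third substrate if you can, and label it by its best result. Check phosphate as well, since lowering it to suit the dye can suppress production. You can keep it at full strength and dilute both supernatant and blank fivefold with water. Once you have those labels, compare the genomes.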